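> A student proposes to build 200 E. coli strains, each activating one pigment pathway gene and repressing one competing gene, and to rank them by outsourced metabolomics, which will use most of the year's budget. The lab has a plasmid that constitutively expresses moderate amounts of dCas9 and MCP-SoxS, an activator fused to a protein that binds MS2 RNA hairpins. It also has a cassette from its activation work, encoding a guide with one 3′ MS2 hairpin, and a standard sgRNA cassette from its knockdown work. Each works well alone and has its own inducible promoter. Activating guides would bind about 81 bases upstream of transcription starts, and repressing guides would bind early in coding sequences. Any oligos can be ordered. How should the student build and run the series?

The easy route is to put the two existing cassettes together, so let's ask what changes when they share a cell. Could the guides swap jobs? Their spacers fix where they bind, and the standard guide cannot recruit SoxS, so no. Could SoxS disturb metabolism by itself? It is a stress regulator, so possibly, but every strain carries the same fusion and a common baseline covers that.

Each guide also occupies dCas9, though, and there is only a moderate supply. Separate inducible promoters don't create separate protein pools. The guides are physically different too, because a 3′ hairpin can alter stability and loading. My suspicion is that the plain guide would win, leaving repression intact while activation fades, though results on this differ between labs. Working well alone says nothing about this. The student could spend the budget ranking what are mostly knockdowns, with activation varying according to the partner guide.

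We could turn down the repressing guide, but that means finding an induction balance that holds across many spacers. Making the competitors alike seems sturdier. Does repression need the plain scaffold? It comes from dCas9 blocking polymerase, which a hairpin-bearing guide should also achieve. Would the recruited SoxS activate that gene instead? As I know this system, activation needs a narrow position upstream of a promoter, so a site inside the coding sequence should rarely qualify. The second hairpin will also take some MCP-SoxS, and that remains a real risk, as do differences between spacers.

I would therefore build both guides on the single-MS2 scaffold, keeping their separate promoters and letting target position determine their function. Before making all 200, build about four representative pairs and measure both target transcripts by RT-qPCR, with each guide induced alone and then together. Include the mixed-scaffold versions in that pilot, so the choice is tested directly. I'm confident competition is possible, but only moderately sure that matching scaffolds will resolve it.

Once both effects survive joint induction, fix those inducer levels, build the series, and send replicate cultures for metabolomics, ranked against a strain carrying two nontargeting hairpin guides.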